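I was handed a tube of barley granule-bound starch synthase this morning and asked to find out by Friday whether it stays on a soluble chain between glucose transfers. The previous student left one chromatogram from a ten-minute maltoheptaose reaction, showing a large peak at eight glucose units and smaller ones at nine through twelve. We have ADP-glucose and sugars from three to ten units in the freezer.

I should run the ten-unit acceptor beside maltotriose. This enzyme looks distributive on short chains, piles up seven-unit chains, and seems processive from around eight, where activity rises about threefold. The old peaks could simply reflect released products reacting faster.

I'll measure each length's relative rate, k, at equal subsaturating molarity and simulate distributive concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Then I'll compare both reactions with that at matched glucose incorporation. An excess early tail, with multiple additions persisting toward zero conversion, would support retention, though only indirectly.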